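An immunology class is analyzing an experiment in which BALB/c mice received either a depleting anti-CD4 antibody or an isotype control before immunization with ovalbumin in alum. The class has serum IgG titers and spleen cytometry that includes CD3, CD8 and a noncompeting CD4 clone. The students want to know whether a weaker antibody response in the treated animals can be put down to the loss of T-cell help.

**Question 1. When might injected anti-CD4 remove B cells directly?**

That is a concern in rats. The majority of their splenic marginal zone B cells bear CD4, close to half at roughly T-cell intensity, so treatment may deplete these cells while leaving follicular B cells in place. A rat experiment needs a marginal zone B-cell count before an effect is assigned to T cells.

**Question 2. Does that concern apply to these animals?**

It does not, because they are mice. Marginal zone B cells in this species lack CD4 and offer the antibody no target. The class has no need of a different depleting reagent or an extra B-cell control on that account.

**Question 3. How should the analysis proceed?**

It should follow the standard course. Confirm that CD3-positive, CD4-positive cells were depleted, using the noncompeting clone so that masking by the injected antibody is not mistaken for cell loss. Then compare titers with those of the isotype group. If depletion worked and IgG is lower, loss of CD4 T-cell help is the appropriate interpretation.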